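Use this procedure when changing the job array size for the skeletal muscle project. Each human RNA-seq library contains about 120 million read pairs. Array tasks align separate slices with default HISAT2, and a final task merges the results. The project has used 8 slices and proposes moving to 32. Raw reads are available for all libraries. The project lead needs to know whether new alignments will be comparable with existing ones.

A merged BAM comes from tasks that each built their own splice site list while aligning. Thinner slices yield shorter lists, which probably conceal alternative placements. Some multimapped reads consequently emerge as unique.

1. Align a typical library unsplit and with 8 and 32 slices. Extrapolation misleads, because four times as many slices may not even double the shift.
2. Count unique reads and secondary alignments. The customary check, alignment rate, usually moves too little to reveal anything.
3. Compute 100 × (merged − unsplit) / unsplit for each count to give both layouts a common baseline. Expect secondary alignments to fall by roughly a tenth and unique reads to rise by one or two percent. These guides are provisional, but investigate reversals or much bigger shifts.
4. Compare mismatch rates and the positions of unique reads, matched by name and mate, because totals conceal relocation.
5. Keep one slice count across the project, so that processing differences do not resemble sample differences.
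6. If counts must vary, try `--no-temp-splicesite` with a shared junction list in every run. This should remove the cause but is untested, so repeat the comparison.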